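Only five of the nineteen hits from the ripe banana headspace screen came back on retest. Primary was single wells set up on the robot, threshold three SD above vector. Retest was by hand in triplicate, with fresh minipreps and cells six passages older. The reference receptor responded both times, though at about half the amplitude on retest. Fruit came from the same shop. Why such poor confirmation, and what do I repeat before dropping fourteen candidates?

Most likely many of the fourteen were false positives, but your retest was also less sensitive, so I wouldn't drop them yet. Five of nineteen is not unusual for a single-well screen. Noise rarely follows a neat normal distribution, receptors differ in basal activity so vector wells can underestimate it, and wells picked for being high tend to read lower next time. Halve the response as well, and real but weak hits can disappear.

The weaker reference could reflect older cells, poorer transfection from the minipreps, or differences in hand timing. If it responds to the banana itself, the fruit is a strong suspect too, since ester output changes greatly with ripeness, even within a bunch. If it got a pure odorant, look to the cells and DNA first.

Start with the data you have. Rank the nineteen by primary response, normalized to each well's baseline, and map their positions. If the five confirmed hits were the strongest, the rest are probably noise or near the detection limit. Clustering by edge, robot tip or proximity to a strong responder suggests an artifact or plasmid carryover. For any strong hit that vanished completely, sequence both the original and new preps.

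Then repeat all fourteen once, with original and fresh DNA side by side in triplicate, using cells near the original passage. Include vector, the reference and two confirmed hits on each plate, scatter the positions, and run a matching clean air plate separately. Use a fixed mass pooled from several bananas at the original ripeness, with the same container and equilibration time, and freeze portions for later runs. Check that the reference is back near its original amplitude before trusting any negatives. If it stays low, compare robot and hand setup on the controls alone, including how much medium each leaves in the wells. With GloSensor, a thinner layer can weaken vapor responses, so match the volumes, starting at 50 µL in 96-well plates.

Drop candidates that fail with both preps once sensitivity is restored. For borderline ones, try three amounts of banana on another day, and keep those whose response rises with dose while vector stays flat.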